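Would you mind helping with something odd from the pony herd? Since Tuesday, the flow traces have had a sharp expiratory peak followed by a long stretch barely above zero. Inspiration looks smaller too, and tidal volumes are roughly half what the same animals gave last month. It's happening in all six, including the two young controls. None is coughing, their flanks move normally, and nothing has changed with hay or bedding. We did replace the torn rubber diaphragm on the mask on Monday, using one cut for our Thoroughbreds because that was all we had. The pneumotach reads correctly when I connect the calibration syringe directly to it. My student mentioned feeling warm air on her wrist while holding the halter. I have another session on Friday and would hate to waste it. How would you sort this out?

The Thoroughbred diaphragm is almost certainly leaking around the ponies' smaller muzzles. That explains the warm air and lost volume, and your syringe check bypasses the seal.

- Before Friday, cut a new diaphragm from rubber sheet or neoprene, using the torn one as a template. Failing that, pack the gap with closed-cell foam and tape, keeping the nostrils free.
- Seal the mask around a padded dummy muzzle and syringe through the whole assembly, aiming for within about 3%. If it reads low, check the rim clamp and any valves.
- Try one young control, feeling around the seal. Inspired and expired volumes should agree within about 10% and approach last month's values.

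Exclude the recordings since Tuesday, because a leak that varies through the breath can't be reliably corrected.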